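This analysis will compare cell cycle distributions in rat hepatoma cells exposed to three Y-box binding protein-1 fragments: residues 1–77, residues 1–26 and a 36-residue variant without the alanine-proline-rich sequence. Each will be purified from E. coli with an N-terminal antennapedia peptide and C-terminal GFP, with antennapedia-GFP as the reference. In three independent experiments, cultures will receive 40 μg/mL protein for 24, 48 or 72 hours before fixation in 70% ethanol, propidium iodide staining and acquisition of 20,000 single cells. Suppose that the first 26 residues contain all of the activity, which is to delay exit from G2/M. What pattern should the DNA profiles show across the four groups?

Propidium iodide reports DNA content once RNA has been digested, so G1 cells form a 2N peak, G2 and mitotic cells form a 4N peak, and S-phase cells lie between. Delayed exit from G2/M enlarges the 4N peak at the expense of G1.

Unequal entry could alter the size of that shift. However, all four proteins use the same antennapedia carrier, and GFP supplies most of their mass, putting each at roughly 1.1–1.4 μM. Changing the pattern would require an active fusion to be largely excluded, and nothing here suggests that.

The 1–77 and 1–26 groups should therefore both show a larger G2/M fraction and a smaller G1 fraction than antennapedia-GFP, to broadly similar degrees. The 36-residue variant should resemble the reference, because deleting the alanine-proline-rich sequence removes much of the active first 26 residues. The shift should emerge as cells reach G2/M over the first day or so, and should be read against the reference at each time point. A G1 peak will remain, since delayed cells still eventually divide.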